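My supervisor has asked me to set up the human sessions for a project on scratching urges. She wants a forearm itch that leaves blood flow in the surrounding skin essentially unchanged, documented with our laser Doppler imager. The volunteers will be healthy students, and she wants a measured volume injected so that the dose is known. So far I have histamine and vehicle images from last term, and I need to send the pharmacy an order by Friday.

Most people would order cowhage extract, since cowhage is the classic itch without flare. That reputation comes from spicules, though. Injected, the extract hurts more and can dilate ten square centimetres or more, where spicules dilate about one. Widespread flare needs mechano-insensitive C-fibres, and the needle probably brings the extract to deeper endings that spicules miss. Recruiting a minority seems to be enough. Injected chloroquine would not help either, as it gives flare and pain with little itch.

I need agents that excite mechanosensitive fibres and mostly leave the others quiet even when injected. β-alanine and BAM8-22 do that. I could be tempted to drop BAM8-22 because it can release mast-cell histamine, but at a low dose I should see at most a small local redness.

1. I will order β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM), in synthetic interstitial fluid at pH 7.4. I must not copy spicule-loading recipes, which are 10 and 100 times stronger, respectively.
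2. I will inject 50 µL intracutaneously at separate volar forearm sites, at least 10 minutes apart, with vehicle and histamine controls.
3. I will scan about 4.5 × 4.8 cm from 30 cm, at baseline and at 1.5 and 3.5 minutes.
4. Volunteers will rate itch and pain separately from 0 to 10, every 10 seconds for 6 minutes.
5. I will multiply the pixels exceeding baseline noise by the pixel area and keep the larger of the two results. About 1 cm² is my starting threshold, to be checked against the controls because local responses can slightly exceed it.
6. I will review any trial with spreading flare or peak itch below 1.

The evidence is narrow and the depth explanation is an inference, so I will pilot both solutions first. Higher doses, other sites or diseased skin would need fresh validation.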